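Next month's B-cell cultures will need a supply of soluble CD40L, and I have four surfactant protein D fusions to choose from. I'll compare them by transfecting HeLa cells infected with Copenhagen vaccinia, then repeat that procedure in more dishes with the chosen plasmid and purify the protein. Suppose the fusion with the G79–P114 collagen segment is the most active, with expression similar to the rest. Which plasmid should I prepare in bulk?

My supply will come from the same infection and transfection procedure as my screen, so the ranking already describes what I'll be making. I would worry if the gene were going into the viral genome. There, fusions with this collagen segment yield less protein and lose to a collagen-free linker design, and I'd have to build both viruses to choose. Here the gene stays on a plasmid throughout, so those builds would answer nothing I need to know. I'll prepare the winning collagen plasmid in bulk and produce the protein as planned.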